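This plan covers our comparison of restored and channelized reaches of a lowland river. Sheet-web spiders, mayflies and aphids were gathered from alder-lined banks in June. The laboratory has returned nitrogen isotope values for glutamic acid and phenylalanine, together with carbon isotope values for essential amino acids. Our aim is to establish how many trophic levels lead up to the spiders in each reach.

The natural first choice is trophic position TP = 1 + (D − β)/7.64, where D is glutamic acid δ15N minus phenylalanine δ15N. We will keep that for the insects only. Spiders apparently raise D by around 1.9‰ instead of 7.6‰, so it would shorten both reaches' chains by about three quarters of a level.

First, the carbon data will give each sample's algal share of protein, f, with leaf litter treated as terrestrial. Its baseline is then β = 3.4f − 8.4(1 − f).

Next, each spider will receive a term for its own feeding step:

**TP = 2 + (D − β − 1.89)/7.64**

We will carry uncertainty in the measurements, f and all constants into the estimates, including a standard deviation of 1.39‰ on the spider term. That term is poorly established for web builders, so we will check whether our spiders fall roughly one level above their diet-weighted prey. It affects absolute chain length without altering the contrast between reaches. Predation among spiders will remain undercounted.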